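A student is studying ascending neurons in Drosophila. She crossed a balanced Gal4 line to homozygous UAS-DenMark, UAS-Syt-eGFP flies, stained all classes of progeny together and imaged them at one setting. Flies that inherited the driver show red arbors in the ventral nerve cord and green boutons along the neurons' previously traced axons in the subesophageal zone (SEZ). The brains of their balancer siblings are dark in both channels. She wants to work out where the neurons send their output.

Most people would read the boutons as output sites, and here that is correct. At any location, measured green equals driver-dependent signal plus background. This reporter may add its own SEZ staining, which would recur in every brain and mimic terminals. Flies carrying the reporter without Gal4 reveal that contribution, so driver-dependent signal equals experimental green minus driverless green.

The balancer siblings are such flies, and their SEZ is dark. The subtracted term is therefore negligible. She can report that the labeling indicates input in the nerve cord and output in the SEZ.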